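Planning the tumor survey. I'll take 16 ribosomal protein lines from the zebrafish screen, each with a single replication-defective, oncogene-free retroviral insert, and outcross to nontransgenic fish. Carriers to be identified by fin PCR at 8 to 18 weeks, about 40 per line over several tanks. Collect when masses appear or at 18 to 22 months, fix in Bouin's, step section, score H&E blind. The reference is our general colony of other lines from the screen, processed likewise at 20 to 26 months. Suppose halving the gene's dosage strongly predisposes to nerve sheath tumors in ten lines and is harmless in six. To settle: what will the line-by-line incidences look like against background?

The reference fish are collected a few months older than the carriers, and tumors accumulate with age. That slightly raises background, so it works against finding an excess, and it could hide only a weak effect. Spontaneous nerve sheath tumors are rare even in old zebrafish. The colony also shares the insert type and processing, so it is a fair comparator.

Expect two groups. Ten lines should stand well above background, at roughly tens of percent, with many fish collected early for masses. Six should sit at background, with roughly zero to two cases per 40. That sample size will separate the groups, although it won't finely rank the susceptible lines.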